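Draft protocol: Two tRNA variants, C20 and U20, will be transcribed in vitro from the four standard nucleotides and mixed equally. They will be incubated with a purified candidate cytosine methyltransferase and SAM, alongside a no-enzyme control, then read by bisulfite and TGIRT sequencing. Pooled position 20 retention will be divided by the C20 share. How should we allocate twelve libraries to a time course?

Comments: Folded RNA can resist conversion, but the no-enzyme control will measure that. Pooling variants raises another question, because a supposedly inert member can sometimes imitate the signal.

In cellular tRNA, a modified U20, probably acp3U, often reads as C, and division magnifies the error. That requires a modified uridine. These transcripts are made with plain U, and cytosine methylation leaves it plain, so they only dilute the signal. No libraries need be spent on uridine controls.

1. Run three independent reactions, sampling each at three times.
2. Use the remaining three libraries for no-enzyme controls.
3. Subtract control retention from C/(C+T), and divide by the C20 share, nominally 0.5.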